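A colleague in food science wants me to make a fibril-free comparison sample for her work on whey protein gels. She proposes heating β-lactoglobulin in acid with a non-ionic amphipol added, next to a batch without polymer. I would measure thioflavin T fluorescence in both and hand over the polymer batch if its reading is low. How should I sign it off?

A hasty sign-off could give her a "fibril-free" sample containing fibrils. Aβ42 monomer in an eightfold mass excess of non-ionic amphipol at pH 9.0 forms plenty of them while barely lighting up the dye. That isn't established for whey protein in acid, but it is reason to look. When the polymer-free batch has fibrillated, I'll negatively stain both and compare several fields by electron microscopy. Claiming merely fewer fibrils would take a dye-free measurement of aggregated protein. I'll hand over the batch only if its grids show none.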